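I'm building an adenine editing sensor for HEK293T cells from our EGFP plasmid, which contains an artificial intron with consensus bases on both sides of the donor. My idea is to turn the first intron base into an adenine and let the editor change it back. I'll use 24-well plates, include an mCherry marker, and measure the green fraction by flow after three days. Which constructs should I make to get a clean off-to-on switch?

Make a starting construct with both donor bases changed, keeping your editable adenine first. Your single mutant would probably light up many cells before any editing, because transfected reporters with consensus flanks tolerate one donor substitution. Switching off requires a second hit, in the other donor base or a flank. Repairing just the adenine then restores a tolerated state, even if it remains noncanonical. Clone several such candidates and their predicted products, transfect without editor, and keep a pair that reads background and strongly green, respectively. Don't skip this, as the pattern comes from one intron.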